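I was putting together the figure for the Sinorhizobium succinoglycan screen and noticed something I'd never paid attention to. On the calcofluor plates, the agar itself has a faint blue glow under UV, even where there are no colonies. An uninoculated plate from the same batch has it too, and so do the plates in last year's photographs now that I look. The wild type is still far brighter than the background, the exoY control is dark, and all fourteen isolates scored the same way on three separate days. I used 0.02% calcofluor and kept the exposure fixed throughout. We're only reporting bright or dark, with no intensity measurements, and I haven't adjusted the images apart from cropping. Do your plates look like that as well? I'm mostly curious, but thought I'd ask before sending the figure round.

That faint blue glow is normal for calcofluor plates. The dye fluoresces a little even without succinoglycan to bind, and the agar and medium can contribute some background too. Your uninoculated plate shows that it comes from the plate itself.

With a bright wild type, a dark exoY control and the same scores on three days, your calls are sound. Leave the images as they are, give the calcofluor concentration and fixed exposure in the legend, and send the figure round.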